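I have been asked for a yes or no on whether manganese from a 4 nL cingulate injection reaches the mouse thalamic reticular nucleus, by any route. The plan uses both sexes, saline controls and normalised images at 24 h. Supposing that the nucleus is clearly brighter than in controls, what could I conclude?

This is one late look at a passing pulse, and clearance makes such looks read low. Heart injury markers in mice can be normal again before illness shows, probably because they leave the blood quickly. Manganese targets can fade too, however distant: the locus coeruleus declines between 6 and 24 h, probably as the source is exhausted, while the nearer globus pallidus and substantia nigra gain, possibly through relays. My nucleus also dims.

To mislead me, however, fading would have to hide the signal or distort a size that I needed. I am supposing a clear positive, and only arrival matters. Clearance cannot put manganese where it never went. I would answer yes, and keep the 24 h design as written.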